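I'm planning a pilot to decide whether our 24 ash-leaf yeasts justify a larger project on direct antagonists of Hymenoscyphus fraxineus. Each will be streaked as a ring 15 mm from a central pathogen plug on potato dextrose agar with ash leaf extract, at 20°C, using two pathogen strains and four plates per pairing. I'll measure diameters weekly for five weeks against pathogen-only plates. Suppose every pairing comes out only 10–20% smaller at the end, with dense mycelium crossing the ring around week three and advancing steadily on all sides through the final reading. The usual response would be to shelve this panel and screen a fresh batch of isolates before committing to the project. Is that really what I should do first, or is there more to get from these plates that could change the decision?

The plates would deserve more work if a modest final difference could conceal strong antagonism. The yeasts begin 15 mm from the plug, so anything they secrete has time to diffuse inward before contact. An inhibitor might act early and then decay or be metabolized, leaving little trace at week five. The weekly diameters would already record that, however, and a delay followed by dense overgrowth would be a weak basis for the project. Nutrient depletion alone could also explain a reduction of 10 to 20%.

At the ring, contact-dependent killing or parasitism gets its opportunity. Diameter can mislead when a few sparse hyphae escape over a damaged colony, or when growth stops just after contact. Here the mycelium crosses densely and advances on all sides for about two more weeks. That demonstrates a viable front, so microscopy or subculturing might reveal local injury but would be unlikely to change the decision.

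Beyond the ring, the comparison could be compressed if controls reached the dish wall and the treated colonies caught up. A radius of 15 mm at week three implies roughly 25 mm at week five, placing controls at about 28 to 31 mm. Assuming standard 90 mm dishes, they would still have room. Four plates per pairing may rank small effects poorly, but they are unlikely to miss arrest, particularly when both pathogen strains behave alike.

The yeasts could act differently in leaves, through competition or induced host resistance. These plates cannot establish that, and the medium already includes leaf extract, so nothing in the result favours retesting this panel for direct antagonism over trying new isolates.

With fairly high confidence, that outcome would indicate only weak inhibition under these conditions. The right first step is to shelve the panel and screen a fresh batch before committing to the larger project.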